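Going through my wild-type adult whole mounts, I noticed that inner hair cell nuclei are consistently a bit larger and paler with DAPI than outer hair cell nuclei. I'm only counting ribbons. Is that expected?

Yes, that's expected. Inner hair cell nuclei are normally larger, with more dispersed chromatin, while outer hair cell nuclei are smaller and more compact. The same amount of DNA in a larger volume looks paler with DAPI, so a consistent difference between the two cell types in wild-type tissue is no reason to change your staining.

It won't affect your ribbon counts, and it is a handy way to orient yourself. A few things help when you count:

- If you're using CtBP2, it also labels inner hair cell nuclei, which gives you a convenient cell count. Exclude that nuclear signal from automated spot detection.
- Take stacks from above the nucleus to below the basal pole, at about 0.2 to 0.3 µm steps, and count in 3D, since projections merge overlapping ribbons.
- Divide ribbons by the number of complete cells in the field, and compare matched cochlear positions, because counts peak in the middle of the cochlea.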